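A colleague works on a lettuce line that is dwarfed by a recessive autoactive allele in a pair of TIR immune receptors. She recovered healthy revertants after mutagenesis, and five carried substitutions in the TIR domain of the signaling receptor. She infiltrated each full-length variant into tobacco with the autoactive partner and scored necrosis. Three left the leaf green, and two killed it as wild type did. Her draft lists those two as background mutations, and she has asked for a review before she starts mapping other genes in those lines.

Most people would first retest the two variants with another trigger, such as the wild-type partner and its effector. That is worth including, but it still uses an overexpressed, intact pair, which can kill a leaf despite a damaged TIR domain. Excess protein may make up for a partial defect, or the complex may signal differently from the domain alone. The draft needs a test of the isolated domain, and I recommend the following work before any mapping.

First, find a wild-type TIR fragment of the lettuce receptor that reliably kills tobacco tissue by itself and spans the substituted positions. Without one, this test cannot be used. Put all five substitutions into tagged copies.

Express each fragment in Nicotiana tabacum with no partner or effector. Give every leaf a wild-type fragment patch and a GFP patch, add a known neutral variant if possible, and score at about three days.

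Repeat the full-length tests with the autoactive partner, leaving out the wild-type partner because it can suppress autoactivity. Separately, use the wild-type partner plus effector, if the effector is known. Immunoblot both formats before the tissue collapses.

Classify a variant as impaired if it accumulates normally and reproducibly reduces death in either format. Failure in both is the strongest evidence, but failure of the fragment alone should still be reported as a TIR signaling defect. Only variants active in both remain candidate background mutations.

Finally, check those candidates and any discordant variants genetically, since the evidence for this approach is narrow and a fragment might flag a change that lettuce tolerates. Cross each revertant to a partner knockout and to a knockout of both genes. Dwarfed, defense-expressing progeny from the first cross and healthy progeny from the second would show that the receptor substitution caused the reversion.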